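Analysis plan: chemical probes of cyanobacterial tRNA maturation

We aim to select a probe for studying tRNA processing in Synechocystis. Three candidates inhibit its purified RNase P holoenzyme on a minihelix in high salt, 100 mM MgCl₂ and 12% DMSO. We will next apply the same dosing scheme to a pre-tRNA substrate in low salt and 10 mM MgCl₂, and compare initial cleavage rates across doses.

The 12% DMSO is being carried into a reaction with a different substrate and tenfold less magnesium. Such a move can lower RNase P's tolerance from roughly 30% to 2%, so the vehicle itself will probably inhibit cleavage.

Since this enzyme may differ, we will first titrate 0, 0.5, 1, 2, 5 and 12% DMSO in the pre-tRNA reaction, accepting only levels that preserve the solvent-free initial rate. If dosing requires more, we will dissolve fresh candidates in PEG 200, targeting 10% final, and verify solubility and PEG tolerance before comparing probes.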